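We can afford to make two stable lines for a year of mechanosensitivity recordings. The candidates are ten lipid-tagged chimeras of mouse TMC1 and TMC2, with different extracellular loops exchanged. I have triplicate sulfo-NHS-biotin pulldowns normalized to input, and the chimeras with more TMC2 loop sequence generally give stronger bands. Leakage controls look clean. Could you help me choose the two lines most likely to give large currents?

Remeasure delivery before committing. Exchanging loops also exchanges the lysines your reagent needs. With a lipid tag, mouse TMC2 labels well, while mouse TMC1 labels weakly despite reaching the surface. Your ranking may therefore follow chemical reactivity, which input normalization cannot correct.

1. Inspect a predicted structure of each chimera. Set aside extracellular lysines that are buried, membrane-adjacent or salt-bridged. Inaccessibility is a plausible but untested explanation for TMC1's behavior. To retain biotinylation, you would need exposed lysines unaffected by the swaps and a known surface version that labels far above a retained one. Your panel is unlikely to qualify.
2. Add C-terminal mCherry and cotransfect EGFP-CAAX, running surface-targeted and ER-retained parents alongside. Antibody staining after permeabilization can substitute if you validate it on those controls.
3. Code the samples, choose cells blind and acquire confocal sections with distinct edges. Use the same settings and thresholding rules throughout.
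4. Compute each cell's thresholded Manders coefficient as M = A/B. Here A is summed marker intensity where both channels exceed threshold, and B is all above-threshold marker intensity. Targeted TMC controls should be roughly 0.5 and those lacking the lipid tag close to zero.
5. Let the controls' variability determine how many cells you need, and rank means from independent transfections. Fine ranking has not been validated, so candidates within replicate variation are tied.
6. Purify plasma membranes from the best candidates and blot them relative to Na/K-ATPase. Even retained protein appears through organelle carryover, so compare with that control and probe an ER marker.

Advance chimeras supported by both measurements, including any with poor pulldowns. Then record from transient transfections before making the lines. Overlap does not establish insertion, and abundance does not determine current. Keep TMIE coexpression consistent, because it raises currents roughly two- to sixfold while barely changing surface levels.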